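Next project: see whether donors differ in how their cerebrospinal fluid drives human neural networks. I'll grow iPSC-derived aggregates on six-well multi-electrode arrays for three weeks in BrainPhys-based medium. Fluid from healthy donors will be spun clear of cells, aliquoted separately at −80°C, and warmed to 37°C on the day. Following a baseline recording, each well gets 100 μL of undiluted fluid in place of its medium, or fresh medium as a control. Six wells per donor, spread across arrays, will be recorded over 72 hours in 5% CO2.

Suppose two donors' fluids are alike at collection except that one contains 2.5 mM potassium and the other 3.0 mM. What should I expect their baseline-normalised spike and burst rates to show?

Your electrodes report threshold crossings, so anything that shifts membrane potential can look like a donor effect. Going from 2.5 to 3.0 mM potassium moves the potassium equilibrium potential by about 5 mV at 37°C. Other conductances dampen that, so I'd estimate roughly 1–3 mV of depolarisation in these neurons. That can raise firing in cells near threshold, and recurrent connections can turn it into more frequent bursts. Baseline normalisation won't remove it, because the difference arrives with the fluid.

Could something hide it? Residual BrainPhys, at about 4 mM potassium, will pull the two fluids together, but even 10–20 μL left behind would shrink the gap by only about 10–17%. Evaporation would concentrate both fluids and add scatter, so keep the arrays well humidified. Neither should reverse the order.

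CSF also loses carbon dioxide during handling and turns alkaline, which can increase excitability enough to rival this potassium difference. Aliquots with different air exposure could therefore differ in the first recordings. However, 100 μL should re-equilibrate fairly quickly in 5% CO2, so this is unlikely to matter over 72 hours. Equilibrating the fluid before adding it deals with the early period.

I'd expect both donors' wells to change in broadly the same way, with modestly higher normalised spike and burst rates in the 3.0 mM fluid. The gap should be clearest once the swap has settled and may narrow as the networks adapt. It could easily sit within the scatter of six wells, so overlapping results wouldn't be surprising. Whether either group exceeds its baseline is less predictable, since both experience lower potassium alongside other changes in composition. Any separation you do see could arise with no donor-specific signalling factor at all. Measure the electrolytes, and bring an aliquot of the 2.5 mM fluid up to 3.0 mM with KCl, which should close the gap if potassium is responsible.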